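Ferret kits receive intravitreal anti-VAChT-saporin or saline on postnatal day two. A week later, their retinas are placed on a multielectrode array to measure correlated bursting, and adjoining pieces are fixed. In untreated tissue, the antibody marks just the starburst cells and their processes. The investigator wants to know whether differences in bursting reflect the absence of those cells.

Treated density equals control density times survival, so each class's loss is 1 − (treated/control). Survival depends on uptake and susceptibility in living cells, which antibody staining cannot establish. Every uncounted class therefore remains an unknown: horizontal cells can vanish as extensively as starbursts while photoreceptors look untouched and most ganglion cells remain.

Since this may vary between regimens, measure those unknowns. Survey all layers in eccentricity-matched vertical sections using ChAT and calretinin, solving for each class separately. Substantial horizontal cell loss means that altered bursting cannot be assigned to starbursts alone.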